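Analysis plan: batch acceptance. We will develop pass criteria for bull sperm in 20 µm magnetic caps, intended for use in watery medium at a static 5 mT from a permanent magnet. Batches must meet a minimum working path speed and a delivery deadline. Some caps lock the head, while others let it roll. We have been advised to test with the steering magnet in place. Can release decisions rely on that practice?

Rationale. Field-on testing is dependable for this system and directly measures the working speed. These swimmers are about 1.6 times as fast along their paths in the field, with either locked or rolling heads. Testing without it would understate speed by about 40% and could reject good batches. Beat frequency does not change detectably and would give no warning.

Measurement. We will record samples at 5 mT in the working medium and chamber, taking three-second clips at 500 frames per second. Path speed will come from positions smoothed over about 0.1 seconds. Delivery time will be calculated separately from progress toward the target, as quick swimmers can take indirect routes. Uncapped cells will not set the threshold, since capped cells remain slower even in the field.

Changes. The gain could differ with a new bull, cap, fluid, channel or field. At setup and after any such change, we will measure path speed and straight-line progress in about ten swimmers through an off, on, off sequence.

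Decision. A batch will pass when its unadjusted 5 mT measurements meet both requirements.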